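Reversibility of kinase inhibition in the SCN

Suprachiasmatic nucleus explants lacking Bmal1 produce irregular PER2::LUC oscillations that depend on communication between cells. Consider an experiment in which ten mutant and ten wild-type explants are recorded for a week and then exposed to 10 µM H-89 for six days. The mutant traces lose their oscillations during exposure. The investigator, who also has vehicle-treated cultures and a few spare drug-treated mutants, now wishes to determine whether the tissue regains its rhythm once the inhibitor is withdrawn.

The experiment should include two washouts, each followed by recording. After prolonged H-89 exposure, wild-type explants recover immediately, whereas most Bmal1-null explants stay arrhythmic until the medium is changed again. Changing it once and waiting therefore makes a recoverable effect look permanent. Neither the reversibility of H-89 nor the recovery of the controls guarantees that the mutant network will restart.

Begin by measuring each explant's baseline peak-to-peak intervals. Move its insert to a new dish containing 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, seal the dish, and record at 36 °C. Continue for three to seven days, enough to span several of that explant's longest baseline cycles. Mostly arrhythmic mutant traces are expected at this stage.

Next, repeat the transfer into fresh medium and record for at least another week. Extra rinses on the first day are an untested substitute for this step. Wild-type and vehicle cultures receive both changes. The spare mutants go into fresh H-89 each time, to show whether handling alone restarts oscillations.

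To score recovery, remove baseline drift and require repeated peaks, comparing their spacing with the pretreatment values. Neither a lone peak after transfer nor a brighter signal is sufficient. Mutant intervals average around 18 hours and vary by five or six, so a stable 24-hour period is the wrong criterion. Report the fraction recovering after each washout. Viability challenges, and any claim of lasting suppression, must wait until the second recording ends.

The reason for this behavior is unknown. Residual drug may suppress a network without cellular clocks, or fresh medium may supply a needed stimulus. The evidence is limited and qualitative, and the best interval is not established, so the durations given here are suggestions. Scoring both stages lets investigators check the pattern in their own cultures.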